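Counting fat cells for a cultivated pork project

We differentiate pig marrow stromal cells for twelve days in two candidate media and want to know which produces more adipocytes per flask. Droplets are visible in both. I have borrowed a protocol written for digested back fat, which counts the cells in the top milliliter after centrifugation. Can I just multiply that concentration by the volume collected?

Best answer: That count could rank your media wrongly by omitting adipocytes that sank. Cultured human marrow stromal, C3H10T1/2 and mouse ear mesenchymal adipocytes can float, yet six-day OP9 pellets can contain every stage, about 7–40 µm, with plenty over 35 µm. Nobody knows why, so test your pig cells in each medium.

Count nucleated, lipid-rich cells in a mixed aliquot before spinning, using size and droplet shape to judge maturity. Then check upper fractions and pellet before dumping anything. For harvesting, collect and wash whatever layer floats. Gently size-sort adipocytes that sink or must meet a size specification.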